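Why might a dengue model misjudge how common the disease is at a new hospital? Some methods assume that blood counts among infected and uninfected patients look the same everywhere. Other differences between hospitals then probably get read as differences in prevalence. Whatever a calculation wrongly holds constant distorts what it is allowed to estimate.

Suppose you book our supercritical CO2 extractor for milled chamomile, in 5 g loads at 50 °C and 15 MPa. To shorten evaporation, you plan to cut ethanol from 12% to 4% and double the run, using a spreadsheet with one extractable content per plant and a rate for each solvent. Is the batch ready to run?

Your spreadsheet carries extractable content between solvents as the dengue method carries blood profiles between hospitals. Any shortfall must therefore appear as slowness, which time would cure. Yet a weaker fluid can lower the plateau itself, and the spreadsheet would then promise product that never arrives. This can happen with marigold, but laboratories differ, and some weak extractions nearly catch up. Chamomile needs its own check.

Before committing the batch, please collect timed fractions at both ethanol levels for at least twice your usual duration. Plot cumulative yield per gram against solvent used per gram, without scaling either curve to its endpoint, and fit separate plateaus. If the 4% curve is already flat at your usual stopping time, expect doubling to add only about a tenth. If it is still rising, let its late fractions set your booking length.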